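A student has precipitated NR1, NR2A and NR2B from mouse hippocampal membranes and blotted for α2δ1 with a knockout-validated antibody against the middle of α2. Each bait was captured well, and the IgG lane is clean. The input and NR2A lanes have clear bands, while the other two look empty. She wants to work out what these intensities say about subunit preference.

A band's intensity depends on both how much protein is present and how well the antibody recognizes it. Below saturation and after background subtraction, S = k × A × f, where k is detection sensitivity, A is the amount loaded and f is the fraction recognized.

Comparing lanes gives relative amounts only if f is constant. However, partners may bind differently modified pools of α2δ1, so an empty lane could mean small A or small f. Input, IgG and knockout controls never measure f in the bound pool.

Now probe the same eluate at a second site. The amount cancels:

R = S(internal)/S(N-terminal) = constant × f(internal)/f(N-terminal).

If R varies between baits, recognition probably varies too. The procedure follows from this.

1. Split each reduced eluate among blots for the α2 N terminus, δ1 and the internal epitope, each with input and IgG controls. Use gradient gels, 0.2 µm PVDF and secondaries that avoid comigrating IgG chains.
2. Image whole lanes. Measure α2 at 140–150 kDa and the small δ1 chain, logging possible α2 fragments near 75 kDa separately.
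3. Accept association when N-terminal and δ1 signals reproducibly exceed IgG. This step decides whether the apparent NR2A preference survives. A negative call requires good bait capture and three negative probes.
4. Calculate R, then reload to equalize N-terminal signals, in case the internal signal merely fell below detection.
5. Heat some washed beads for 10 minutes at 100°C in phosphate buffer, pH 7.7, with 0.5% SDS and 1% β-mercaptoethanol. Cool, add octylthioglucoside to 0.65%, and incubate with and without PNGase F for 18 hours at 37°C. Apply both α2 antibodies.

A shift to about 100 kDa establishes glycosylation. That sugars lower f remains a thinly supported hypothesis, which restored internal signal would strengthen. Meanwhile, her empty NR1 lane already warrants doubt, because assembled NR2A receptors contain NR1.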